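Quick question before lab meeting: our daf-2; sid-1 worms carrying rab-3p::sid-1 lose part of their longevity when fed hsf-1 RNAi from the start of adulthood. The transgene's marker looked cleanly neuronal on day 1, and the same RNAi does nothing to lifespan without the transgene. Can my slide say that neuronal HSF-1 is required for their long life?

Say "neurons, intestine or both" for now. Expression from *rab-3* can appear in the gut around adult day 5, which neither your early image nor your transgene-free control would catch. Only a few lines have been examined, so check yours. Image days 5 and 10 against nontransgenic worms of equal age, and test whether RNAi silences an intestinal reporter in old adults. Then feed *hsf-1* RNAi to *daf-2* animals with intestine-only *rde-1* rescue. A similar loss means the gut could explain your finding, while no loss despite confirmed knockdown strengthens the neuronal claim.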